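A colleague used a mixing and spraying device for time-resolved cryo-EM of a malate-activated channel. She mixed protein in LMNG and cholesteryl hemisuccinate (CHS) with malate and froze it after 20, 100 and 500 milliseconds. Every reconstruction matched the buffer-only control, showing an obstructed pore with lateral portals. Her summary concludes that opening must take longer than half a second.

Most people would try longer delays, but every time point would still contain CHS. Lodged in a portal, it can cover the malate site with its succinate and may preserve a lipid plug throughout the series. She should repurify, omitting CHS from solubilization onward, and first compare equilibrated samples with and without malate. Classification of pore and lipid density without symmetry will show whether unplugged particles appear. Only then is timing worth revisiting. Support for this mechanism is limited, and an unchanged result would point her toward bilayers and voltage.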